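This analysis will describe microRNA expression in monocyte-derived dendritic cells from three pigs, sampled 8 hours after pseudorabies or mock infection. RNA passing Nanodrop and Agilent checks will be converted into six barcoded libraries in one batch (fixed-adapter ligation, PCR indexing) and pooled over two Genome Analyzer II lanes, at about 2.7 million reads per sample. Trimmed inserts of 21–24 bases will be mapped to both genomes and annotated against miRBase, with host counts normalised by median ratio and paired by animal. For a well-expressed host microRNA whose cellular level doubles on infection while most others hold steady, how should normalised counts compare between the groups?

Fixed-adapter ligation and PCR capture each microRNA with an efficiency that depends on its sequence and structure, so the microRNA with the most reads need not be the most abundant. That bias would distort this comparison only if it differed between infected and mock libraries. Here the same sequence is compared across libraries made in one batch, so its efficiency cancels in the ratio. Because most host microRNAs hold steady, median-ratio normalisation will correct for depth, including reads lost to viral sequences, and counting noise will be small for a well-expressed species. Normalised counts should therefore be about twice as high after infection, a log2 fold change near 1, with some scatter among the three pigs.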